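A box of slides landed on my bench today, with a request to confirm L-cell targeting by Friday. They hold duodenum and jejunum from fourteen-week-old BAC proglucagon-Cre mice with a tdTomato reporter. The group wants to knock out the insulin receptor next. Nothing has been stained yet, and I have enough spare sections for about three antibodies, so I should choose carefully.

I must allow for red cells beneath the epithelium, because this Cre also marks hormone-negative villus mesenchyme postnatally. Spending my sections on chromogranin A, HuC/D and CD45 would leave those cells nameless. I'll choose GLP-1, vimentin and α-smooth muscle actin, as each mesenchymal marker catches only some. I'll count lamina propria in its own right across many villi, then divide red GLP-1 cells by all red cells, including stromal ones. These cells can apparently drive a phenotype after tumour suppressor loss. For our receptor that's unknown, so I'll request expression and recombination tests on isolated stroma.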